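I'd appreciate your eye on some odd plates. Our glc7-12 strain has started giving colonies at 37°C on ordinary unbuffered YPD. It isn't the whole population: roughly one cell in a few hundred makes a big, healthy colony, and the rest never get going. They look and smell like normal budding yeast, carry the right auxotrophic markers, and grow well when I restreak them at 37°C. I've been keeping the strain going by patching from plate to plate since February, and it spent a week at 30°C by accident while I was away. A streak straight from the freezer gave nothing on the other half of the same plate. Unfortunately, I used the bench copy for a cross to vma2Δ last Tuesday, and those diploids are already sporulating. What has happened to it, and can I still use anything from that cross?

Your bench stock has almost certainly picked up a suppressor or revertant, enriched by months of patching and the week at 30°C. The cross is probably usable, because over 99% of the cells are still temperature-sensitive, so most diploids should have come from an unaltered parent.

Go ahead and dissect, germinating at 25°C on YPD buffered to pH 5 to help the vma2Δ spores. That medium can let glc7-12 grow at 37°C, so score temperature sensitivity on plain YPD at 37°C beside the freezer strain. Use the VMA2 spores, since vma2Δ can itself affect growth. Across 15 to 20 tetrads, every glc7-12 VMA2 spore, identified by a linked marker or sequencing, should be sensitive. If about half grow, suspect an unlinked suppressor. If none of the VMA2 spores is sensitive, suspect reversion or an intragenic suppressor, and sequence GLC7.

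If you sporulated one purified diploid, a clean result clears the cross. A mixed mating patch could still yield a rare suppressed tetrad, so trust only phenotypes seen in several independent double mutants.

Meanwhile, repeat the cross from the freezer stock as insurance, and use it to confirm any apparent rescue by vma2Δ. Retire the bench copy, and streak afresh at 25°C every few weeks, testing each colony you cross on plain YPD at 37°C.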